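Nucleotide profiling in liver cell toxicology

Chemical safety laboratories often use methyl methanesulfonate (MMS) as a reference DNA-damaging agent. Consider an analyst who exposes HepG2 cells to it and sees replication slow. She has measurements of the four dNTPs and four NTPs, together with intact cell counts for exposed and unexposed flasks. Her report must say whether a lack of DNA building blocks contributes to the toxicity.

Damage that stalls replication reduces demand for dNTPs. As long as ribonucleotide reductase keeps supplying them, some should accumulate. Soon after MMS exposure, dCTP and dGTP are likely candidates, although reports differ and all four need checking in the cells at hand.

Two routine calculations can conceal this. Dividing by biomass includes dead cells that have lost their contents. Dividing by total NTPs assumes a constant reference, yet MMS can raise major NTPs roughly two- to threefold. An undepleted dNTP can then appear to have halved.

The analyst should first divide summed NTPs by intact cell number. Only when this quantity is unaffected by exposure should she calculate (dNTP/ΣNTP, exposed) ÷ (dNTP/ΣNTP, unexposed). Otherwise, as is likely here, she should use:

Fold change = (dNTP per intact exposed cell) ÷ (dNTP per intact unexposed cell).

Several values well below one would suggest inadequate supply, while one slightly low value would not establish it. She should also give absolute amounts and examine DNA content for cell cycle shifts.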